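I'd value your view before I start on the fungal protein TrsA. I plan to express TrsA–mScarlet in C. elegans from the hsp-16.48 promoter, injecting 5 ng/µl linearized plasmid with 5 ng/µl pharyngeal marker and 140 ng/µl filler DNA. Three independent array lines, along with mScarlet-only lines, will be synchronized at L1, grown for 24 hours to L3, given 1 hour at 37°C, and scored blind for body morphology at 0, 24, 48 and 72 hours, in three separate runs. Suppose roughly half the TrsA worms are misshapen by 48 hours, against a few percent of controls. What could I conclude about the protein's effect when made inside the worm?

My first thought is the heat shock, since an hour at 37°C is harsh for larvae and can itself disturb development. But the mScarlet-only worms receive the same treatment, and only a few percent become misshapen. Heat might sensitize the animals, but it cannot by itself explain half of them being affected.

Next I wonder about the arrays, which vary in copy number and are inherited mosaically. An array artefact would have to recur in three independent TrsA lines while sparing controls carrying the same marker and filler, which seems unlikely. Mosaicism would more probably lower the affected fraction. Assuming I score marker-positive animals, I can also use the zero-hour observation to see whether the defects predate induction.

I would therefore conclude that making TrsA–mScarlet inside the worm is sufficient to disrupt body morphology under these induction conditions, with the effect attributable to the TrsA portion. Roughly 50% is the penetrance for these arrays and this pulse. The result would not identify the target tissue or mechanism, or show that the amount delivered by the fungus does the same, but it would be sound evidence that TrsA has an effect within the animal.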